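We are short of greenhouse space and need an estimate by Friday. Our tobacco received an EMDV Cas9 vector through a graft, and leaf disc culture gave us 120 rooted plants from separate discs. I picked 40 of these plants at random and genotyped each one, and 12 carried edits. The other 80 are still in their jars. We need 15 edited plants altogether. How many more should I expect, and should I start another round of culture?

Expect about 80 × 12/40 = 24 more edited plants, allowing for sampling error. You need only three more, so genotype the remaining plants and skip the extra culture.

Halving the estimate is appropriate when it comes from infected source leaves, because regeneration appears to favor uninfected cells. Your 30% comes from a random sample of plants that have already regenerated, so any such loss is included. Halving it would count that loss twice. Use the ordinary proportion, then check your chosen plants for virus and confirm inheritance after selfing.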